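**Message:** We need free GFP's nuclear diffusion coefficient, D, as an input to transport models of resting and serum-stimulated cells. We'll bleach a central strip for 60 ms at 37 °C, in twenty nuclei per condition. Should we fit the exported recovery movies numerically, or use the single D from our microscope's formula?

**Reply:** That single value presumes that all the molecules behave alike. Where a few are slower and contribute extra signal, they bias the rate assigned to everyone else.

Slow GFP would contribute extra because it cannot escape the strip during bleaching. Should stimulation create a slow pool of just a few percent, the formula could report a lower D with the fast D untouched, and your models would inherit a false general slowdown.

So fit numerically. Some labs detect this pool and others don't, which means testing your own cells. Include the 60 ms bleach and the actual wait before imaging, and begin with one component in each condition. Look at the early residuals, averaged over nuclei. Retain a second component only if it cures a reproducible misfit. Compare fast D and slow fraction individually, and carry them into your models as separate quantities.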